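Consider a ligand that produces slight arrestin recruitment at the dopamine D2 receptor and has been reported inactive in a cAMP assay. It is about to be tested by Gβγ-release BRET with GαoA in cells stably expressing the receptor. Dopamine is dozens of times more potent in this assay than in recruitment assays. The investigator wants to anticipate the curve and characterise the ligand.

**What maximum should be predicted?** It should be 95-100% of dopamine's. The potency gap indicates spare receptors, which let weak activation saturate the sensor, so intermediate guesses fall far short.

**How should efficacy and bias be judged?** Efficacy needs a less amplified readout, such as Gαi1. Bias requires a significant difference between pathways in Δlog(τ/KA), the ligand's operational-model transduction coefficient minus dopamine's.

**Will this prediction hold everywhere?** It may not, because laboratories disagree. Remeasure dopamine's potency and check whether the partial agonist aripiprazole reaches full height in your cells.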